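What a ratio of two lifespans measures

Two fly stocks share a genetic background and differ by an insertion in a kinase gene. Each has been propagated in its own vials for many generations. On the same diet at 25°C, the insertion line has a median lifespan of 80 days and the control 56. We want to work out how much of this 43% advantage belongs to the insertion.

Let L be healthy control lifespan and g the mutation's true proportional gain. Each stock also passes on its own infections, commonly the symptomless, feces-borne Nora virus. If infection removes fractions f from the control and m from the mutant, the observed ratio is

R = L(1+g)(1−m) / [L(1−f)].

With g = m = 0, the apparent gain is f/(1−f). Thus f = 0.3 reproduces our 43%. Losses of a quarter to nearly two fifths yield roughly 30–60%, while leaving controls at a deceptively ordinary 45–60 days. Evidence for such losses is only correlational, so measure yours.

Replication leaves f untouched, and shared infection need not make f equal m. Isolating g requires removing both.

Therefore, assay every stock by RT-qPCR, using flies aged at least three weeks, a positive control, and a host reference gene. If any is infected, immerse embryos from all in 3% bleach for three minutes and rinse twice in distilled water, one minute each. Recolonize from fresh food, never from untested feces. Reinfection restores f, so handle stocks separately and retest after two generations and in each aged cohort. Across at least three clean cohorts, R−1 then estimates g.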